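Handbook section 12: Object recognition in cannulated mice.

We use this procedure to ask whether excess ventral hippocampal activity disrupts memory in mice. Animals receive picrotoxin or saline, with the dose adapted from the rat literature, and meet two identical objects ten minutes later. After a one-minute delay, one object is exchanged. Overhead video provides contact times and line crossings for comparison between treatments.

A preference score reflects memory only if the animal sampled the objects and was fit to explore them. In rats, ventral picrotoxin at a nominally subconvulsive 100–150 ng per side can provoke seizure signs in most animals and curtail sampling. Findings differ among laboratories and may not transfer to mice, so verify them in our colony.

1. Pilot the dose and lower it if signs appear, because publication does not establish tolerability.
2. Observe continuously from infusion onward for shakes, facial twitches, wild running, clonus and postural loss. In rats these begin within 5–30 minutes, overlapping testing. Only electrophysiology excludes nonconvulsive seizures.
3. Set exclusions beforehand, including convulsions and exploration below 5 seconds in either phase. Report every animal's signs, since milder cases remain in the analysis.
4. Compare sampling and crossings across treatments, because hyperactive animals may inspect objects less.
5. Compare (novel − familiar)/(novel + familiar) across treatments and check whether it tracks signs. If signs or reduced sampling occurred, report impaired novelty preference and name those confounds.
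6. Add counterbalanced muscimol sessions to test whether the region is required. Even one-minute recognition can depend on the dorsal hippocampus.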